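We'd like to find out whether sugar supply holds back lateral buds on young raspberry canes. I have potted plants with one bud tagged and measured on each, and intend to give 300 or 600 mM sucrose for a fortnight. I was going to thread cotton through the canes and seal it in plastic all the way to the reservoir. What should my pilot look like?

Keep both concentrations, but deliver them through the rachis, the central stalk of the leaf. Sugar this strong can crystallize along cotton even when protected from drying. A dormant bud might then mean only that the dose never arrived, and a weaker solution would leave your intended doses untested.

1. Prepare sucrose at 103 and 205 g/L, and support a filled 1.5 mL tube beside each tagged node.
2. Cut that node's leaf back to its two lowest leaflets, and put the fresh rachis tip straight into the liquid to limit air entry.
3. Refill to keep it covered. At one week, remove another 0.5 cm and reimmerse immediately.
4. Weigh tubes against an evaporation blank, recutting earlier if uptake stops.
5. Treat controls identically with osmotically matched mannitol, after checking that raspberry does not metabolize it.

Experience is limited to one rose cultivar, so make delivery your pilot's first question. Supply about 3% of the sucrose as ¹³C-sucrose, and compare stems and buds with water-fed plants on days four, eight and fourteen.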